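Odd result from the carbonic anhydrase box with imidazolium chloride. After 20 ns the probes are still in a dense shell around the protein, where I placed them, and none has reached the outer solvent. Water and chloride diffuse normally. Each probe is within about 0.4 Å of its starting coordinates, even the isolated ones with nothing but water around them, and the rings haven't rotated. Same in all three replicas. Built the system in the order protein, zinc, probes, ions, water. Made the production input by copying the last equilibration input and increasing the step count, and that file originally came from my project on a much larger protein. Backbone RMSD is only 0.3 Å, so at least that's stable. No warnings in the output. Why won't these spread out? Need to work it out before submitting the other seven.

Your probes are almost certainly under positional restraints inherited from equilibration. A residue range written for the larger protein would run past carbonic anhydrase into the zinc and probes. The 0.3 Å backbone RMSD suggests the protein is pinned too, since about 1 Å or more is normal.

Check the output for a nonzero restraint energy and the input for the selection (ntr=1 and restraintmask in Amber).

Correct the equilibration selection, re-equilibrate for a few nanoseconds with free probes, and turn positional restraints off for production, keeping any zinc coordination terms. Rerun all three replicas, as they can't be used for mapping.

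Before submitting the other seven, check their inputs for inherited selections and run a 1 ns test. The rings should tumble, and exposed probes should move many ångströms.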